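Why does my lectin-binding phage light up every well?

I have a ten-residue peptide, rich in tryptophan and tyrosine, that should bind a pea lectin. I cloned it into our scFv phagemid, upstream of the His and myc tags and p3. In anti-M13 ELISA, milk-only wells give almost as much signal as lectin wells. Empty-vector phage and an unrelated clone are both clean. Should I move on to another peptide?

Retest it on a shorter linker first. An aromatic peptide combined with a long tagged linker can bind blocked wells even when the peptide is selective. Your controls lack that combination, so they cannot exclude this.

Delete the tags and any intervening amber codon by inverse PCR, leaving signal peptide, peptide, three alanines and p3. Titrate both versions at matched virion concentrations on lectin and milk-only wells, alongside both empty vectors. If background drops and lectin binding survives, keep the short construct. Evidence for this fix comes from one peptide, so let your comparison decide.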